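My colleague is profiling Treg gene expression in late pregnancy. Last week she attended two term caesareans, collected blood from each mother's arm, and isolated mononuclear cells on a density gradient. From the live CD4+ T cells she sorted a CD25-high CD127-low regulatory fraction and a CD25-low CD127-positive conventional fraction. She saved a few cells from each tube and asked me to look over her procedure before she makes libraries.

Her gates are appropriate. Trouble arises in decidua, where some Tregs express CD127 and many conventional cells are activated. That tissue calls for a CD25-high CD26-low Treg gate and a broad CD25-low/intermediate conventional gate that retains PD-1-high probable effectors. Experience with that scheme differs between labs, so she would need to verify it before any tissue work.

These cells came from maternal blood, however, where CD25 and CD127 separate the lineages well. She should run the usual FOXP3 and Helios purity stain on the saved cells and proceed with her libraries.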